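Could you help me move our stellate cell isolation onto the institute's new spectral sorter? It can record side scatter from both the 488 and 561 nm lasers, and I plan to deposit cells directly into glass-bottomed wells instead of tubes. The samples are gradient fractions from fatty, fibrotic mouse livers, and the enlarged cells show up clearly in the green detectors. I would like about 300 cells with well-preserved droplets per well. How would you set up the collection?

Give your green-bright gate a side-scatter ceiling. Going for maximum granularity mostly delivers opaque cells lacking separate droplets, and they are brightly green too.

Choose your 561 nm scatter channel and view it linearly, so that the middle band stands apart from the top. Deposit each into a pilot well and examine them, because experience with this boundary is narrow and channel values do not transfer between instruments. Place the ceiling where opaque cells start to predominate, then collect the middle band. Roughly half will be intact, so allow 600–900 events per well before losses.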